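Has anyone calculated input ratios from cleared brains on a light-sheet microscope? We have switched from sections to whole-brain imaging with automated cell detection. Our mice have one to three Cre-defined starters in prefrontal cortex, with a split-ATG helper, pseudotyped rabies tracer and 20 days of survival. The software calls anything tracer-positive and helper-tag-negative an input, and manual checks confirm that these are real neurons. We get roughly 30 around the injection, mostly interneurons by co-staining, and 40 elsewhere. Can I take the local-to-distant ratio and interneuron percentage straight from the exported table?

The detail that stands out is having only about 30 local cells, all accepted because they lack the tag. At that scale, Cre-independent labelling can rival the signal. Split-ATG helpers can still leak enough TVA to admit pseudotyped tracer without making enough tag to stain. Those cells apparently lack sufficient glycoprotein for distant spread, so they inflate only the local count. They are real fluorescent neurons, and neither better imaging nor manual checking will remove them.

You need to measure their number in your own preparation.

1. Run several mice without Cre, keeping virus batches, doses and coordinates the same. Collect them at 20 days, because this labelling grows with time. Use identical clearing, staining, imaging and detection settings.
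2. Export local non-starter counts (L) and distant counts (D) from experimental brains, and local counts (B) from controls. Check that controls have no distant labelling, and overlay the groups to compare their spatial spread.
3. Compute (mean L − mean B)/mean D. Get an approximate interval by resampling whole animals from both groups. Stay off the log scale, since subtraction can give zero or negative values.
4. Find the largest control count, Bmax, and compute (L − Bmax)/D for every brain. If L is no greater than Bmax, describe its local signal as indistinguishable from background, but do not drop it.
5. For brains above Bmax, suppose that all background cells were interneurons. With C interneurons, the share becomes (C − Bmax)/(L − Bmax). A hypothetical 24 of 30, with Bmax at 10, becomes 14 of 20, so that majority would stand.

Publish the raw and control counts beside the corrected ones. Treat Bmax as a stress test, since another control could exceed it. The result still describes only labelled cells and cannot identify individual true inputs. Comparisons solely between distant regions are barely affected.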